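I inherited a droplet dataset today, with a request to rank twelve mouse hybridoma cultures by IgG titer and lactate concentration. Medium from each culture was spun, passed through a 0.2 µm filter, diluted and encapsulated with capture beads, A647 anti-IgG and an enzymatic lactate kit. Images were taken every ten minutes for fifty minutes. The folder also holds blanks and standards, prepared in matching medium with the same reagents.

Seeing A647 beside a lactate kit makes me ask what else is in the droplets. Live B cells enclosed with that mix can destroy the dye, leaving their IgG unmeasurable and the remaining sample biased. That takes cells and kit together, though. These samples were spun and filtered before encapsulation, so there are no cells in any droplet. The standards represent the samples properly, and ordinary calibration is the right analysis.

1. I will segment and track the droplets, removing any that merged, lie across an image edge or have the wrong diameter. Then I will subtract background and correct for uneven illumination in both channels.

2. For IgG, I will calculate the bead-to-droplet A647 ratio once binding has settled, using the same time point for samples and standards. Nothing is secreting inside these droplets, so I want a concentration from the plateau.

3. I will fit the IgG standards over their rising range and read the samples from that curve. Anything near saturation needs further dilution, and anything indistinguishable from the blanks gets reported as below detection.

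4. For lactate, I will take the blank-corrected signal at a fixed time after mixing and convert it with the lactate standards. Matching that time matters because the enzyme reaction develops during imaging.

5. I will multiply both concentrations by their dilution factors and summarize each culture by its median and spread. Droplets from one supernatant are technical replicates, so their spread describes the precision of the assay and says nothing about variation between flasks.

6. Finally, I will rank the cultures on each measure, marking as tied any that the assay cannot separate.

The folder already contains everything this needs. I will start with the standard curves this afternoon and send back one table with both concentrations for all twelve cultures.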